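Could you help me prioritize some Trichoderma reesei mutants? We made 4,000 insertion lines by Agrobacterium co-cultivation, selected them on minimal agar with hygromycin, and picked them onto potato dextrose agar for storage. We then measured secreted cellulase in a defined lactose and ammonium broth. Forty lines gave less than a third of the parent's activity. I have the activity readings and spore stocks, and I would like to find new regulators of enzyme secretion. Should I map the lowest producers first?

First find out whether those forty lines can grow alone on minimal medium. A line that cannot make an amino acid or vitamin will barely grow in your broth, so it could easily rank among your lowest producers.

Your selection does not exclude such auxotrophs. The plates also carried untransformed hyphae and bacteria, which may have fed them until you moved them to rich agar. That explanation is unproven, but you can test the dependence directly.

Even a few survivors matter. Their share of hits is f × p / h, where f is their frequency in the collection, p their chance of scoring, and h the hit rate. Your h is 1%, and p is nearly one without the nutrient. If one line in a thousand were auxotrophic, they would supply a tenth of your hits.

1. Purify each hit from a single spore on rich agar, confirm that it is free of bacteria, and wash its spores to limit nutrient carryover.
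2. Spot equal spore numbers on rich agar, selection agar without antibiotics, and solidified screening medium. Include the parent, keep strains apart, and score diameter and density after about a week, or sooner if colonies approach the rim.
3. Test minimal agar with lactose, glucose, glycerol or acetate as the sole carbon source.
4. Treat good growth only on rich agar as candidate auxotrophy. Weakness everywhere suggests a general defect, and failure on particular carbon sources suggests a utilization defect.
5. Give candidates amino acids, vitamins and nucleobases, first pooled and then singly. Poor growth alone is insufficient evidence, since peroxisome mutants can look similar.
6. Measure biomass in the lactose broth, and see whether supplementation restores both biomass and cellulase.

Report the count in each class. Map the lines that grow normally but secrete little first, and confirm their genes by complementation or independent deletion.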